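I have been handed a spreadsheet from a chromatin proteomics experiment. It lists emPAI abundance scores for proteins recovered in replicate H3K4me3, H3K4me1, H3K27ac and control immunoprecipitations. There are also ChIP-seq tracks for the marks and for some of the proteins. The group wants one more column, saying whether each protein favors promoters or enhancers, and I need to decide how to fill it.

Most people would write "promoter" wherever H3K4me3 wins and "enhancer" wherever H3K4me1 wins. I can start there, but what do these scores measure? They reflect the marks on every fragment a protein sits on, regardless of how its peaks would be annotated.

That matters most for Polycomb. These proteins cover broad stretches around weakly active promoters, where both marks are about equally scarce. I should expect near ties, with Suz12, Ezh2, Jarid2 and Mtf2 edging toward H3K4me1 despite binding promoters. PRC1 might edge the other way, so I trust the small margin more than its direction. Agreement among subunits or replicates should not reassure me, since they all sample the same chromatin.

I will work in this order.

1. I will average the replicates and retain proteins at least fivefold above control.
2. I will enter a provisional label from the higher score, with the H3K4me3/H3K4me1 ratio next to it.
3. I will look up every PRC1 and PRC2 subunit and flag it as unreliable, whatever its ratio. An enhancer label there may mean binding around repressed promoters. Other near ties get "ambiguous", because a tie need not mean binding to both elements.
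4. For proteins with emPAI of about 0.1 or more, I will roughly rank regional activity as emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)]. A low value with a near tie fits repressed promoters without proving it.
5. Where tracks exist, I will correlate binned protein signal with each mark and inspect both marks over whole bound regions, plus several kilobases of flank. The margins of the wrong calls will set my near-tie cutoff. I will report accuracy for each class, with and without Polycomb.

The support for this pattern is narrow, coming from one mouse embryonic stem cell line and protocol, so that last step also tells me whether it holds in our material.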